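How can a helpful preparation step spoil a measurement? Pooling two seawater extracts promises more signal in a dye test for detergents. Yet negatively charged detergents from one extract then mask positively charged ones from the other, probably by pairing with them.

Removing human cells from blood cultures promises more microbial sequence. Yet the resulting DNA can disable a nanopore sequencer's pores, probably through carried-over contaminants. Each step delivers something unwanted along with the target.

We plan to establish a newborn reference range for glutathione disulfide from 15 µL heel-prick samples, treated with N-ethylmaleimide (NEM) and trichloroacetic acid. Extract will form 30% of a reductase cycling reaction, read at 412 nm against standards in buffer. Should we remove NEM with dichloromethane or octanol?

Notice that a treated sample enters the detection reaction barely diluted, so its passengers can suppress a signal that untreated standards give in full.

- The helpful step is pooling, cell removal or, here, NEM extraction.
- The passenger is another detergent, a suspected contaminant or, probably, dissolved solvent.
- The vulnerable part is dye binding, the pores or the reductase.

The reference range could therefore be set too low.

Dichloromethane costs about half the cycling rate, and chloroform and ethyl acetate cost still more. Unlike pooling or cell removal, extraction cannot be skipped, because NEM inhibits the enzyme. Choose octanol, which keeps about 95%. Extract three times with five volumes, discarding each upper layer, and treat standards likewise. No evaporation is needed.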